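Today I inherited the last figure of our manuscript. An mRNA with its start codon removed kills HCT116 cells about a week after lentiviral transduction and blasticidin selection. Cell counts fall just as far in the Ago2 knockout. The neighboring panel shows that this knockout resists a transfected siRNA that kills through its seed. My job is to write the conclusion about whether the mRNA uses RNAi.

Would this knockout resist a seed delivered by lentivirus? I cannot tell from the siRNA. Expressed hairpins can keep killing without Ago2, plausibly through other Argonautes. Not every lab sees that, so I must check our clone.

I will transduce two established seed-acting shRNAs and a scramble, select with blasticidin, confirm expression, and count at one week against each genotype's own negative control. Rescue of the hairpins would make the mRNA's continued killing evidence against RNAi. Without that rescue, I can say only that Ago2 is dispensable here, leaving RNAi open.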